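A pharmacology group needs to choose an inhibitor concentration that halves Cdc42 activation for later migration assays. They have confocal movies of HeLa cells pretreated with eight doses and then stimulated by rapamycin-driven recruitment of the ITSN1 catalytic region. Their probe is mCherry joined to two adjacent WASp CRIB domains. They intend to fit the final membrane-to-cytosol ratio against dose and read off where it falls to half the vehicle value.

Repeat the dose series with dimericTomato carrying one WASp CRIB before choosing a concentration.

The reason follows from what makes the membrane bright. Write its final signal as M = B + R, where B was present beforehand and R was recruited. Adjacent WASp CRIB domains produce a substantial B even with a weak promoter, and B need not reflect Cdc42 activity. Halving R leaves B + R/2, which exceeds half of M. Subtracting B cannot restore the response range that prelocalization has probably consumed.

B must therefore be reduced by design. The dimer, or a fluorescent protein placed between two CRIB domains, partly prevents prelocalization and relocates better than one domain. Since the tandem's behavior is documented only qualitatively, for one construct, compare your resting cells with free fluorescent protein and reject strong rims.

At low expression, measure background-corrected cytosol before and five minutes after rapamycin. Calculate D = 100 × (1 − after/before), expecting roughly 30% for the uninhibited dimer. Confirm recruitment against a membrane marker, then find the dose that halves D.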